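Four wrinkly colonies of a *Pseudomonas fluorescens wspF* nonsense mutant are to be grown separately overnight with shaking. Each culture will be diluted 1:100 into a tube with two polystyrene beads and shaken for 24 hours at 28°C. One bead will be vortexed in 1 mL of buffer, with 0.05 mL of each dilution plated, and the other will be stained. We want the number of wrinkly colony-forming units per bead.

The natural first attempt is to count all N colonies at dilution factor D and scale by recovery volume over plated volume, giving T = N × D × 1 / 0.05 = 20ND. This equals wrinkly CFU only if every colony is wrinkly.

Consider how those colonies arise. Matrix is costly, so a cell acquiring a suppressor can outgrow its neighbors during the overnight culture. Its descendants enter the bead tube, keep dividing, and may attach alongside matrix producers. The plate therefore contains S smooth and W wrinkly colonies, with N = S + W.

Define f = S / (S + W). Then wrinkly CFU = 20WD = T(1 − f), and the first attempt is too high by a factor of 1 / (1 − f). For planning, allow f of roughly 0.2 to 0.4, giving a factor of about 1.25 to 1.7. This range has support from only one allele and setting, and the suppressor explanation is unconfirmed, so f must be measured.

The procedure follows from this reasoning.

1. Extra growth gives variants more time to spread, so avoid additional liquid passages.
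2. A wrinkly clump counts once and inflates f, so disperse the inoculum. Start with 10 seconds of sonication at 30% amplitude, checking viability and remaining aggregates.
3. The harvest alone cannot reveal when smooth cells accumulated, so plate each inoculum and find its f.
4. After incubation, vortex one bead, check dispersal, plate, and score S and W against same-age ancestral colonies. Report T, 20WD and both fractions for each culture.
5. Give the second bead 15 minutes in 0.1% crystal violet, three washes and elution in 95% ethanol, then read at 590 nm. This biomass includes both types and need not track CFU.
6. Restreak smooth colonies to establish heritability. If needed, sequence *wspF*: suppressors retain the nonsense mutation, unlike true revertants or ancestral contaminants.

Because the types may interact, 20WD describes wrinkly abundance in this mixture only.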